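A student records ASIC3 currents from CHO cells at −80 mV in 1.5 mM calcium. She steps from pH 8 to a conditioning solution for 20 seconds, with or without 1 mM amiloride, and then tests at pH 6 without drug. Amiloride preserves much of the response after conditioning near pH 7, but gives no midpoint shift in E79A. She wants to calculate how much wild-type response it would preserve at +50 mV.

Each test peak is proportional to the number of channels escaping desensitization. Dividing by a fully available response at the same voltage cancels channel number and driving force, leaving

A = 1/[1 + 10^(n(pH50 − pH))].

Normalization does not cancel drug occupancy during conditioning. For an external monovalent cation binding a fraction δ into the membrane field,

Kd(V) = Kd(0) exp(δFV/RT),

where RT/F is about 25 mV. Depolarization therefore empties a pore site and weakens any protection it provides. The quantity she needs is thus

Δ(V) = pH50(control, V) − pH50(drug, V).

For amiloride, expect roughly half a unit at negative voltage but only about a tenth at +50 mV. Her present curve would greatly overpredict protection.

She should record both curves at both voltages in matched solutions, sampling every 0.05–0.1 units near the midpoints and checking longer conditioning. Fits with n free then give A directly.

Slowed decay persists at positive voltage, so it needs a separate test. Nor does E79A establish that δ is zero, because it alters drug-free desensitization and may leave binding intact.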